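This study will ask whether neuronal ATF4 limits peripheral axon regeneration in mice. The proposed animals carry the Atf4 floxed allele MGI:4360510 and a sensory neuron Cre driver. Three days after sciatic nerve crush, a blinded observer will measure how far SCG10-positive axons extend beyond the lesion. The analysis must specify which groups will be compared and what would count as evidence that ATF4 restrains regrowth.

Cre-negative homozygotes will be presumed deficient, and true wild types will provide the normal reference. This allele, in one or more colonies, gives no detectable ATF4 induction in injured dorsal root ganglia without Cre. Equal regrowth with and without Cre could therefore hide a real role for ATF4.

Before cohort breeding, ganglia from about three Cre-negative homozygotes and three wild-type littermates will be blotted, both uninjured and 24 hours after crush. The blot will count only if p-c-Jun confirms injury and wild types show clear ATF4 induction.

If the genotypes match and loss after Cre is confirmed, the primary contrast will be regeneration distance in Cre-positive versus Cre-negative homozygotes, with the mouse as the unit. Longer regrowth after deletion will support the hypothesis.

If homozygote induction is weak or absent, differences from wild types will not be attributed to neurons, because the deficiency will be assumed to affect the whole body. In that event, the study will keep wild-type controls and test the neuronal hypothesis with targeted knockdown or a validated allele.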